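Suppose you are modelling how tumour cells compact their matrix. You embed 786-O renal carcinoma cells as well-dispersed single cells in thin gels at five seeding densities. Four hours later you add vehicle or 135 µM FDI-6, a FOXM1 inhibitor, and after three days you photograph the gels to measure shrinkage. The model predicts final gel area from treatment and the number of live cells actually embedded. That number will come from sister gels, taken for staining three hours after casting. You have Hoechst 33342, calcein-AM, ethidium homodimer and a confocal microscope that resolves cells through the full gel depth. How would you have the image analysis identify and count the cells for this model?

The sister gels are taken three hours after casting, an hour before any treatment. FDI-6 at 135 µM might precipitate, interfere optically or kill cells, but none of that can affect this count. Later death or proliferation belongs to the outcome being modelled. I only need the number of living cells at the start.

The straightforward method is to count each calcein-positive body as one live cell. If that gave the wrong model despite good staining and imaging, I would suspect that neighbouring cells had merged into single objects. The undercount would grow with seeding density, distorting the very relationship between cell number and shrinkage that I want to fit.

How likely is that here? After days in a contracting gel, spread 786-O cells could form a network that cytoplasmic staining would not separate. At three hours, cells that began well dispersed should still be mostly rounded and apart. Cells at different depths could overlap in a projection, but the confocal resolves the full thickness, so analysing the volume removes that problem. I expect only occasional touching pairs.

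Counting Hoechst nuclei would separate those pairs, but it also includes dead cells and can split binucleate or lobed tumour cells. Subtracting ethidium-positive nuclei corrects only the first problem. Calcein gives me direct evidence of esterase activity and an intact membrane in an object that should already be easy to segment. Uneven loading and dimming with depth matter little in thin gels, provided I detect against local background and count objects instead of summing brightness.

I would have the software segment calcein-positive bodies in three dimensions, discard subcellular debris, split touching pairs by watershed and exclude any body with an ethidium-positive nucleus. It would count systematically spaced, full-depth fields and scale to the whole gel, giving a mean live count for each density and casting. As a single check, I would compare its output with manual counts in a few of the densest stacks, using Hoechst to reveal merged or missed cells. I am confident that this simple approach suits cells so early after embedding.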